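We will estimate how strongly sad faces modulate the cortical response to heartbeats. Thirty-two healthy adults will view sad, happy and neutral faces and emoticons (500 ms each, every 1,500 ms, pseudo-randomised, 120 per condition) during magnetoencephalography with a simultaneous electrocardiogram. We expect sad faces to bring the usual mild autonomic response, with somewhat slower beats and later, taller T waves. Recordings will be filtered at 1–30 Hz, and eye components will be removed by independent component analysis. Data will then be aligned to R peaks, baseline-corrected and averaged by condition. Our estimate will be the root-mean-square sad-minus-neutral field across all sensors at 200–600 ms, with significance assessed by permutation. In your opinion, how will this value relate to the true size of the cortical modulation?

Let's follow one heartbeat. It triggers sensory signals that reach the cortex and produce a field of perhaps tens of femtotesla. The heart's own current also produces a field that reaches the helmet directly, roughly hundreds of femtotesla or more.

Where do we lose that second field? The 1–30 Hz filter passes much of the T wave. Our component removal targets only the eyes. Averaging on R peaks preserves it, and baseline correction removes only an offset. Subtracting neutral cancels it only if the heart behaves identically, yet we expect later, taller T waves, falling inside our 200–600 ms window. Slower beats also shift neighbouring beats' contributions to the baseline.

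Is the remainder big enough? As a rough illustration, a 3% change in a 300 fT cardiac field leaves 9 fT, rivalling a plausible cortical difference, and a latency shift adds more.

Next we square and average across all sensors, including the low ones most exposed to the heart. Residual noise now contributes positively too, so even identical conditions give a value above zero. Permutation accounts for that noise when testing significance, but a consistent cardiac difference passes as a real effect.

So our value will most likely overestimate the cortical modulation, and could be significant with none at all. We should remove cardiac components, regress out the remaining electrocardiogram-related signal, compare T waves between conditions, and check that the effect has cortical sources and survives in cardiac-matched beats. We should also estimate its size with a cross-validated measure that removes the noise bias.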